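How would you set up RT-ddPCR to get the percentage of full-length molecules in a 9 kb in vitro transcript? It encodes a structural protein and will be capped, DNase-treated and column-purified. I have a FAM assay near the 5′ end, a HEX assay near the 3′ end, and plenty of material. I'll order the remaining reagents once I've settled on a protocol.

The information you want is a physical connection, and it has to survive an enzymatic conversion before being read. Any conversion that drops a region, or puts two regions on separate products, erases that connection just as a real break would. For you, that means FAM-only or HEX-only droplets from perfectly good RNA, and perhaps weeks spent fixing a transcription reaction that works.

Start with a one-step kit, so each RNA is already confined when it is reverse transcribed. Keep occupancy low and calculate Poisson-corrected linkage, since raw double positives include coincidences. For a two-region assay on purified synthetic RNA, this can nearly match electrophoresis even at your length. Bulk cDNA primed with hexamers or oligo(dT) can read far lower.

Don't take that ranking on trust, though. Either format can understate integrity, and the disagreement among labs remains unexplained. You have spare material, so measure an aliquot by electrophoresis and run that same aliquot in droplets. Look for agreement within roughly ten percentage points before relying on droplets alone.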